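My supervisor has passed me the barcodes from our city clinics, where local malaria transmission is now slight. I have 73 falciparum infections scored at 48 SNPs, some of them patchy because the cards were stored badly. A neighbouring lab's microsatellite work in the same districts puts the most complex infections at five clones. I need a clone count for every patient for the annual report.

My instinct is to give THE REAL McCOIL's categorical method plenty of headroom, assuming that only heavily mixed samples would be affected. That assumption is wrong. A loose maxCOI can let single-clone samples with no heterozygous calls score in the teens, particularly patchy ones or those full of minor alleles. I'll use five, as the microsatellites suggest, with M0 below that. Since only simulations back this, I'll vary both settings and compare patient by patient. I won't believe a homozygous sample that shoots up, but I'll lift the limit if heterozygosity demands more clones.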